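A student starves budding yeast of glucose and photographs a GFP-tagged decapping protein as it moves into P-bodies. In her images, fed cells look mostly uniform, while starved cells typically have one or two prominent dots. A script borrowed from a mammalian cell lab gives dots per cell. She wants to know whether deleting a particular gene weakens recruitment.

Start with what produces the image. Suppose a cell has n dots of average area a, with mean fluorescence I across their pixels. The signal in dots is

S = n × a × I.

Where recruitment adds similar dots, S rises with n, and counting works. Where it feeds a single body, n stays at one. Halving S then changes only a and I. Starvation still takes n from zero to one, so the controls look convincing even though a partial defect is invisible.

She should therefore measure total dot area per cell, A = n × a, and brightness. Because I also depends on expression, she should use R = I/C, where C is mean fluorescence in that cell's remaining cytoplasm. Cells without dots have A = 0 and undefined R, so their frequency is reported too.

Lower A and R with similar n support weaker recruitment at that time. This argument does not establish how much counting would miss in yeast. Milder starvation lets her check which measures give intermediate values.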